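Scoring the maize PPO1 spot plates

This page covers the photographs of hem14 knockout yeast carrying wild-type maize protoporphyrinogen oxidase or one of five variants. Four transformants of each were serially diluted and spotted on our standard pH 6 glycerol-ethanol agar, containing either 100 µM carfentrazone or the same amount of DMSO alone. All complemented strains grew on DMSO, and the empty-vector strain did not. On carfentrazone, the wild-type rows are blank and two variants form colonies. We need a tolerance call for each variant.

1. Look at wild type first. Growth misleads when an unsuitable pH, too little herbicide, or a compound inactive in yeast lets sensitive cells survive. Here wild type fails only when carfentrazone is present, so the medium and dose need no adjustment.
2. Score the existing photographs as usual. Record the last dilution that grows relative to the same transformant's DMSO row, because inocula vary.
3. Call a variant carfentrazone-tolerant in yeast if it consistently outgrows wild type across transformants, since these plates demonstrably suppress cells carrying the sensitive enzyme.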